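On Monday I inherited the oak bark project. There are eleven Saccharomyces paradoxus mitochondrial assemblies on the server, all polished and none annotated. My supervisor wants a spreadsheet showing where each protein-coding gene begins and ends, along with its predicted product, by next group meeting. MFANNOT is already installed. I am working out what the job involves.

The usual move would be to select the yeast mitochondrial code, table 3, and accept the output, but that allows MFANNOT to initiate at AUA. These genomes have AUA all through their flanking DNA, so many starts in my spreadsheet would land upstream of the true ones. The added stretches stay in frame, which means counting genes and searching for stops would tell me nothing.

I will therefore fill the spreadsheet from a `-g 4` run. That creates a second task, since S. paradoxus really does use table 3 and the proteins from this run will be wrong at CUN and AUA. I will join the exons, retranslate with table 3, and relabel the exported files accordingly.

How much would the starts have moved? Base composition suggests a few to a few dozen codons, but that is only an estimate. Running one assembly both ways will show me.

Before the meeting, I still need to verify AUG starts against curated homologs and look over the introns and gene ends.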